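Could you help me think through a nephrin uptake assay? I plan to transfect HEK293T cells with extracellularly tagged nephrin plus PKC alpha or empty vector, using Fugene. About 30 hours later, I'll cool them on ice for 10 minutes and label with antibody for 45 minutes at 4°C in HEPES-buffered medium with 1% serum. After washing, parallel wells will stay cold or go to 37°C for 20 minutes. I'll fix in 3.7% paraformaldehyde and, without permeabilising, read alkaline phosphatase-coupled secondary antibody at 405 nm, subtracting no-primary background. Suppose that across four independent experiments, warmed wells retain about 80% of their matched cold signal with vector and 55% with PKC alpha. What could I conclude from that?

Surface immunoassays of this kind were built for firmly attached cells that survive chilling and washing. HEK293T cells tolerate an hour of cold well, and transfection toxicity affects both matched wells, so it largely cancels. Death would have to remove an extra 30% or so of the labelled PKC alpha cells (55/80 is about 0.69) within 20 minutes of warming, which is unlikely. These cells do attach loosely, so use polylysine-coated wells, but detachment on that scale should be obvious under the microscope.

The method also assumes that label leaves the surface by moving inward. Antibody dissociation should be similar in both groups, so it cannot readily explain the difference. PKC can promote ectodomain shedding, but nephrin is known to undergo regulated endocytosis, making uptake the likelier route. Recovering the lost signal in permeabilised wells would confirm that.

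You could conclude that PKC alpha increases removal of labelled nephrin from the surface, from about 20% to 45% in 20 minutes, most likely by enhancing internalisation. This is net removal in HEK293T cells, so reduced recycling could contribute, and the figures are not pure endocytic rates.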